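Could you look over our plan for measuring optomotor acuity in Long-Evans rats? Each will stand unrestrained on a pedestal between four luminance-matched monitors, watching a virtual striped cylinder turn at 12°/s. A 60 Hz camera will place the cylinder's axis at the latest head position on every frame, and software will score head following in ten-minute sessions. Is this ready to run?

Observer bias is the usual objection to these tests, but your automatic scoring takes care of it. I'm more interested in the fact that the subject's movement changes a display that the subject can see.

A correction meant to hold a stimulus steady can become a stimulus itself. If it provokes movement, that movement calls up another correction, and the animal and apparatus can keep each other going.

Whenever your axis jumps, stripes widen on one side and narrow on the other. Mice can respond with agitation, probably because the change arrives just after they move and resembles an approaching object. Each flinch then shifts the cylinder again. The evidence is qualitative, and for rats this is only a suspicion. But time spent flinching is time lost from following stripes, so you could credit them with poorer vision than they have.

Before collecting data, I would deliberately slow the recentering and run a live pilot. Put the axis at the mean head position over the last 40 frames, about 0.7 seconds on your camera, treating that as a first guess borrowed from mice. Keep stripe rotation and the scored head angles out of this filter.

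Log both head and axis positions, and look for abrupt movements that follow a shift and produce another. If you find such bouts, lengthen the window gradually until they stop, even if the tracking already looks smooth. Then use that window for every group.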